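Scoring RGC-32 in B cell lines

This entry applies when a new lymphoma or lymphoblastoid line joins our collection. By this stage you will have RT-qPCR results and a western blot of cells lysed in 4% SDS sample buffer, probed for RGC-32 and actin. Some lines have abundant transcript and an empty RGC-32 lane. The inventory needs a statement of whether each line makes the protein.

1. Retest with 300 mM NaCl before recording a negative. SDS alone can underreport RGC-32, making weak expression look absent even when actin is uniform.
2. Prepare 50 mM Tris-HCl pH 6.8, 4% SDS, 10% glycerol, 1 mM EDTA, 0.01% bromophenol blue and 5% β-mercaptoethanol, with and without the salt, so that only one ingredient differs.
3. Harvest two equal pellets per exponentially growing line after two cold PBS washes. Include a known expresser, since positive lines can gain signal too.
4. Add about 50 µL of the respective buffer per million cells. Match sonication and heating, which can also affect recovery.
5. Blot equal cell equivalents side by side. Measure entire unsaturated bands against actin, because salt can distort lanes.
6. If salt helps consistently, use it throughout and check specificity by knockdown. Score faint, specific bands as low and empty lanes as undetectable under the conditions tested.
7. Titrate the salt and re-extract any insoluble residue to look for remaining losses. The evidence is qualitative, and 300 mM may not be optimal.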